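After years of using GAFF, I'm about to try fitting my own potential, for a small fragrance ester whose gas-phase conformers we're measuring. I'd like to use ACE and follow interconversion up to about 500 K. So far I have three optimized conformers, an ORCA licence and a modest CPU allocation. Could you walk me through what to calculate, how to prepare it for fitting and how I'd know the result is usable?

I'd fit linear ACE to about 1,000 DFT geometries covering the barriers as well as the minima, then improve it iteratively.

- Search with CREST for missed conformers. Reoptimize and run relaxed torsion scans in 15 degree steps, including the ester bond.
- Generate geometries cheaply with GFN2-xTB dynamics at 300 to 700 K from every conformer, adding randomly displaced scan points.
- Calculate energies and gradients at ωB97X-D3/def2-TZVP with EnGrad, TightSCF and identical settings. Time ten first, and use r2SCAN-3c if that's too expensive.
- Write extended XYZ in eV and angstroms, remembering that forces are negative gradients. Hold out whole trajectories for testing.
- Calculate spin-polarized isolated-atom energies with the same settings and fix them as the one-body terms, supplying raw totals if the code subtracts them itself. Avoid using the mean energy instead, even if test errors improve: it makes free atoms as stable as the molecule and can turn poorly sampled barriers into dips.
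- Start in ACEpotentials.jl with correlation order 3, degree 10 to 12, a 5 to 6 angstrom cutoff, a smoothness prior and a repulsive core.
- Run 500 K dynamics with 0.5 fs steps, label 100 uncertain or odd frames, and refit for a few rounds.

I'd call it usable with force errors below about 50 meV/angstrom, conformer energies within 0.5 kJ/mol of DFT, barriers within 2 kJ/mol and several stable nanoseconds. If it plateaus short of that, try fine-tuning MACE-OFF, preferably on a GPU.

Before labelling, check your conformer ranking with DLPNO-CCSD(T), because the fit inherits the functional's errors, and 1 kJ/mol shifts room-temperature population ratios by about 50%.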